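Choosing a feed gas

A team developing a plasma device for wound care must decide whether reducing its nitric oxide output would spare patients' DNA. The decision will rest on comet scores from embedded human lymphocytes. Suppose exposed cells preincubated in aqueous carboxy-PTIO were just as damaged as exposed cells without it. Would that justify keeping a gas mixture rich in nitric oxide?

Approving the mixture could clear nitric oxide on the strength of damage caused by the pretreatment. Carboxy-PTIO protects naked DNA, yet applied from a 1 mM distilled-water stock for 30 minutes at 37 °C, it gives embedded lymphocytes roughly 60% damage regardless of plasma. Other laboratories' findings are mixed, so score unexposed, scavenger-only cells under matching conditions. If they are clean, let the protection comparison inform the choice. If they are damaged or were omitted, call nitric oxide's role undetermined and base the gas decision on other evidence.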